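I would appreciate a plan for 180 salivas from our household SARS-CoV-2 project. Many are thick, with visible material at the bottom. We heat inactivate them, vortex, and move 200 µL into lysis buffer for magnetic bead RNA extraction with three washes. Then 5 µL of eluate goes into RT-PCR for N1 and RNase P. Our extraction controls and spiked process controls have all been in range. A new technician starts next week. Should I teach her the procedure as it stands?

Yes, keep your procedure. Mixing is a concern when heated, buffered saliva goes directly into the reaction, because suspended debris can delay amplification and produce false negatives. In that setting, tubes should rest for at least five minutes and only the supernatant should be used, although some viral signals still vanish with RNase P intact. Laboratories have had mixed results with this, so compare mixed and settled spiked salivas if you ever drop extraction.

Your RNA is captured on beads and washed three times, so the debris is discarded before amplification. Settling has no established benefit in such a workflow.

Teach her these steps:

1. Vortex each closed specimen and transfer 200 µL into lysis buffer, taking care that thick samples give a full volume.
2. Complete the washes, elute, and remove the eluate with the beads held on the magnet.
3. Include the extraction blank, spiked process control and plate controls in each run.
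4. Call results against your validated cutoff, and repeat any sample whose controls fail.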